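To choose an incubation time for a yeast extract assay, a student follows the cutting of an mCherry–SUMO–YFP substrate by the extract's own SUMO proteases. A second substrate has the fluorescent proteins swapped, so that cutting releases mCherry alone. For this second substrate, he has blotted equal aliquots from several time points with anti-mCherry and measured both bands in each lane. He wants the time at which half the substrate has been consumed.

Begin with conservation: every fusion molecule cut produces one free mCherry. Call the starting fusion signal U₀. When it has fallen to U, the fraction consumed is f = 1 − U/U₀, assuming no other degradation.

The missing signal reappears in the product band with some relative efficiency k, so P = k(U₀ − U). Rearranging gives U₀ = U + P/k, and substitution yields f = P/(P + kU).

At the halfway point, therefore, P = kU. Waiting for equally dark bands works only if k is 1, yet liberated mCherry can be severely under-detected. Were k one tenth, the bands would match only at about 90% cleavage, and early time points would understate progress severalfold.

At complete digestion U is zero, so k = P(complete)/U₀. The student should run a fully digested aliquot and an equal time-zero aliquot alongside the series, correct every lane, and interpolate to f = 0.5. He should then verify that time with an anti-GFP blot and with FRET loss scaled between the two endpoints.

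The algebra is general, but evidence on how often k is small is thin. His endpoint lanes will tell him whether it is small here.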